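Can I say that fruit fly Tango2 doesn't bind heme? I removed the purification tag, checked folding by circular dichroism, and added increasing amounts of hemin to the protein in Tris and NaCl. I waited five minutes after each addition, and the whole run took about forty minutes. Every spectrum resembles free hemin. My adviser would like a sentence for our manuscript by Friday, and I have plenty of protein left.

For now, you can write only that no Soret peak appeared within forty minutes without reductant, leaving slow or reductant-dependent binding untested. Proteins in this family can take upwards of four hours to show a peak with hemin, which is ferric. With dithiothreitol (DTT), the peak can arrive earlier and end up taller. Every point in your titration shared the same weakness, so spend a day on a paired time course.

Make two samples of your untagged protein at 10 µM in 50 mM Tris-HCl (pH 7.9) and 150 mM NaCl. Put 5 mM fresh DTT in one, then bring both to 10 µM hemin from a new DMSO stock. At the same moment, make protein-only and hemin-only controls with and without DTT. They must sit just as long as your samples, because heme can deteriorate in aerated DTT.

Leave the tubes in the dark at 20 °C. Scan from 300 to 600 nm straight away, half an hour in, and then each hour for the full six hours. After blanking against buffer, subtract the two relevant controls from each mixture. Watch for growth around 412 nm and note when it stops.

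Now redo your titration in whichever condition worked better, giving individual tubes of 0–30 µM hemin that much time. Leveling off near 10 µM points to 1:1 binding. For an apparent Kd, fit ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P), where S = P + H + Kd and P and H are your total protein and heme concentrations.

If you get a signal, put a nonbinder or a folded binding-site mutant through the same incubation. Back it up with tryptophan quenching, correcting for the light that heme absorbs. If DTT gives nothing, try sodium dithionite anaerobically, as the best reductant is unsettled.

Your fly protein may keep a different schedule, since the timing is known mostly from a single bacterial relative. Also, don't claim ferrous preference from a DTT effect, which could reflect cysteine reduction or iron coordination, or infer cellular transport from such slow binding.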